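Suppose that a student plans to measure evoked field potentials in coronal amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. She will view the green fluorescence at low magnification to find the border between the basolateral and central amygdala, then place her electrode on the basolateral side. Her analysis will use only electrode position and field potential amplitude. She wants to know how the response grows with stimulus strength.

Question 1. When does green fluorescence lead to a wrong conclusion in these mice?

It does so when someone takes an individual green cell in the lateral or basal nucleus to be an interneuron. In these slices, many such cells are principal neurons. Roughly a third of green cells stain for CaMKII, and roughly a quarter of those patched have principal neuron firing and morphology. Anyone counting or recording interneurons there should check the label with CaMKII and a GABAergic marker, and identify each cell independently of its fluorescence.

Question 2. Does that affect this student's plan?

No, it does not. She uses the overall pattern of fluorescence as a landmark and infers no cell's identity from it. The central amygdala consists mostly of GABAergic neurons and looks different from the basolateral complex, with its scattered green somata. The border lies in the same place whichever class those scattered cells belong to, and whatever makes them green. Her electrode also picks up the summed activity of nearby tissue regardless of labeling. CaMKII staining or biocytin fills would change neither of the quantities she analyzes.

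Question 3. How should she carry out the experiment?

She should first match each slice to an atlas level and locate the external capsule under transmitted light. Next, she should switch to fluorescence at low power and trace the border with the central amygdala. She should place the recording electrode well inside the basolateral side, put the stimulating electrode in a consistent position, and photograph both. Once the response is stable, she should step through a fixed series of stimulus strengths, average several sweeps at each, and plot amplitude against strength. She should report the results as basolateral amygdala field potentials and go ahead with EGFP as her guide to the border.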